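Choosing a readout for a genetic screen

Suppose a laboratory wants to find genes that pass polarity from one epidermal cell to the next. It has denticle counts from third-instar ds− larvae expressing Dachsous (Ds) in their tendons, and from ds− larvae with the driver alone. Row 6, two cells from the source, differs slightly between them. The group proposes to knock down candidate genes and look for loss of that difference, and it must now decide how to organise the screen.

A screen for relay genes requires a phenotype caused by relay. A difference from the mutant baseline does not establish this, since distant denticles can shift even in animals lacking Fat, the partner through which Ds signals. The screen could spend months pursuing modifiers of an unrelated effect.

The first crosses should therefore supply two further genotypes on a matched background: ft− with the driver and the same Ds construct, and ft− with the driver alone. The latter is essential because ds− and ft− cuticles already differ without the construct.

Begin with at least five larvae per genotype, adding more as their variance requires. Score each row blind as (anterior − posterior)/(all denticles, sideways included), and estimate the following with a confidence interval across larvae:

Specific effect = (ds− with construct − ds− baseline) − (ft− with construct − ft− baseline).

Row 6 is a suitable readout only if both it and the intervening row 5 shift specifically toward the tendon. The calculation assumes comparable nonspecific effects in both mutants. Present evidence, though thin, supports a response in immediate neighbours only.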